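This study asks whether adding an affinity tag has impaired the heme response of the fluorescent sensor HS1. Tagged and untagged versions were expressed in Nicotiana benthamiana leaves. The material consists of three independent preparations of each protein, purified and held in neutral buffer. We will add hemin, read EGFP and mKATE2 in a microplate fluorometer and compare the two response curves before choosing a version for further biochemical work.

Hemin can fail as a control when leaf discs are bathed in it without surfactant. Even cytosolic sensors may stay flat, probably because uptake is poor. In that setting, one raises labile heme with 5-aminolevulinic acid and lowers it with gabaculine, expecting responses in the cytosol, plastids and mitochondria but hardly any in nuclei. Findings vary among labs, so any later leaf work should check these treatments side by side.

Here the proteins are purified and in solution. Nothing separates them from the added hemin, so an ordinary titration is appropriate.

1. Dilute both proteins to the same concentration in the same buffer, using the lowest concentration that gives a reliable signal.
2. Prepare fresh hemin in DMSO and protect it from light. Make a twofold dilution series extending from well below to above the protein concentration.
3. Add hemin to duplicate wells of each preparation, keeping DMSO constant. Include vehicle-only wells and protein-free blanks at every dose.
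4. Incubate in darkness at a fixed temperature until readings stabilize, then record both channels with unchanged settings.
5. Subtract the matching blanks and calculate EGFP/mKATE2. Divide by the vehicle ratio for that preparation. Heme quenches EGFP, so this value should decline toward a plateau.
6. Inspect mKATE2 separately. A marked loss at high doses calls for checking optical interference or precipitation before using those points.
7. Average duplicate wells and plot each preparation separately. Estimate the maximum fractional quenching and the dose giving half that change. Do not treat this dose as a dissociation constant, because tight binding depletes free hemin.
8. Report differences between versions with confidence intervals, using preparations as replicates, and judge them against a tolerance chosen beforehand.

If untagged HS1 responds and the tagged protein consistently does not, we will conclude that the tagged sensor is impaired.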